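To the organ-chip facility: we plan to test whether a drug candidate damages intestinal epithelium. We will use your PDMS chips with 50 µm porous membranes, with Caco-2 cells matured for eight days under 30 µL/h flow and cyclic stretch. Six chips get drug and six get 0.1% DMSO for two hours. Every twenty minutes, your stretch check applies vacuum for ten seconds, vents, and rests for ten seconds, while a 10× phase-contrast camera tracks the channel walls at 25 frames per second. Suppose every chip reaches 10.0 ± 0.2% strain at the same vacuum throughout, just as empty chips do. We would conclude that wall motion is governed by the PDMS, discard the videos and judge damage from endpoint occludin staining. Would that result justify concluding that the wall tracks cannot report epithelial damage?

I first want to know whether the cells could change the final strain appreciably. Taking typical values, a 50 µm membrane with a modulus of 1 MPa has a stretching stiffness of about 50 N/m, while a 20 µm epithelium at 10 kPa contributes about 0.2 N/m. That is under one percent, before counting the walls, and the stated spread is two percent of the strain. Pores would not close that gap. So the PDMS very probably sets the amplitude, and I would expect this result whether the cells were healthy or destroyed.

Could the agreement merely mean that the drug did nothing? It could, but the empty chips show that even complete absence of epithelium leaves the amplitude unchanged. Peak strain is a poor damage readout either way.

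Does that extend to the whole track? The strain reached is one number, whereas each twenty-second check gives 500 frames covering loading, holding and recoil. In a viscoelastic system, stiffness sets where the wall ends up, while dissipation helps set how it gets there. Cells are viscoelastic, and damage to their junctions or cytoskeleton could alter a lag or slow recovery tail without changing the plateau, although findings on this vary between laboratories. The proposed comparison never examines that.

Would such a signal be visible? I have real doubts, because the cells carry little load, and tubing, venting and the PDMS itself may dominate the timing. On the other hand, each chip is measured repeatedly, and fitting many frames can resolve changes that a single strain value cannot. Those considerations leave the sensitivity unknown, and the recordings needed to settle it will already exist.

I am confident that the conclusion would be justified only for strain amplitude, though I would not predict that the dynamics will work. I would judge damage by occludin as planned, but keep the videos and compare each chip's loading and recoil curves with its own earliest recording, using vehicle and empty chips to define the drift.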